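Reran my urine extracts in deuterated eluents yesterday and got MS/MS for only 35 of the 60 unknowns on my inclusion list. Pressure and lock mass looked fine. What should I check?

My best bet is that the missing 25 no longer match the masses or time windows on your inclusion list. The quickest test is to open yesterday's full scans and, for five missing compounds, extract the original m/z plus successive steps of 1.00628 (up to about ten for singly charged ions) across the whole run. What you see will point to one of these causes.

1. If the peak is at an unlisted mass, correct the list. With n exchangeable hydrogens, [M+D]+ moves by n + 1 steps, [M-D]- by n - 1, and sodium adducts by n. Allow plenty of steps for urine, since glucuronic acid alone contributes four exchangeable hydrogens to a conjugate.

2. If the mass is right but the peak is outside its window, use the observed retention time with about 1 min on either side. Deuterated eluents can shift retention, especially for ionisable compounds and those eluting in the final hold.

3. If the peak is weak or spread over several isotopologues, it probably missed the trigger threshold. Lower the threshold or inject more. If your internal standards also show incomplete exchange, use fresh, tightly capped eluents, equilibrate longer and reconstitute in deuterated solvent.

4. If a strong peak has the right mass and time, check precursor selection. Turn off isotope exclusion, which can reject deuterated ions, shorten dynamic exclusion and give listed ions priority. Split the list over two or three injections if targets coelute.

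If you find nothing, rerun one extract in ordinary eluents to separate sample degradation from poorer ionisation in the deuterated ones.

For the next attempt, build a list of just those 25 from the observed masses and times, and use targeted MS/MS with a roughly 1 m/z isolation window and your original collision energies. Also check that the 35 successes were the fully exchanged ions. You may not need to rerun everything, because the full scans alone give the exchange counts.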